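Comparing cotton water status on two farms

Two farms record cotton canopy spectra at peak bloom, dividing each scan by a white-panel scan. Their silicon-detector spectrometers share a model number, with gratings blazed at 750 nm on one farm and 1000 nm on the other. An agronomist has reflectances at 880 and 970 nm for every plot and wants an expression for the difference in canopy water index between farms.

The gratings deliver different amounts of light at 970 nm, where silicon is insensitive. Measured reflectance is (canopy + a)/(panel + b), with a and b representing stray light and leftover dark signal. Throughput therefore cancels incompletely.

Writing q = R970/R880 gives index = (q − 1)/(q + 1), so near q = 1, a 2% error contributes about 0.01.

This mechanism is unconfirmed, but reading identical canopies simultaneously isolates any offset: d = index(A) − index(B). Across wet and dry plots, add mean d to B's values, or use Deming regression if d trends. Validate on separate plots before comparing farms.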